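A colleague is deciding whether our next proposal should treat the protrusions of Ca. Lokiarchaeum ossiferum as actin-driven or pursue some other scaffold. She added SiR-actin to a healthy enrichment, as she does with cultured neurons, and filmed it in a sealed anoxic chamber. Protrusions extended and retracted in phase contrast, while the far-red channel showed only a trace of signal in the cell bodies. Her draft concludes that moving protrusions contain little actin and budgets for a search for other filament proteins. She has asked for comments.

The movies do not justify redirecting the proposal. SiR-actin barely stains this species even where actin is present, and its reliability in neurons offers no assurance here. Switching to FastAct_X would leave the same problem.

She should repeat the experiment with the original SPY650-FastAct, which does label the moving protrusions. It goes straight into the culture at 1:1,000, followed by at least three hours in an anaerobically sealed, uncoated chamber and anoxic imaging at 640 nm. Partner bacteria and an unstained sample should show no signal.

To argue that actin drives the movement, she should also treat separate aliquots with swinholide A. Extension should cease at around 50 ng/ml, and fluorescence should fall, though not vanish, at 100–250 ng/ml. Cytochalasin B would invite another false negative, because these cells hardly respond to it.

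Any growth rates in the proposal should come from fresh phase-contrast movies without dye, calculated as length change over time. FastAct makes extension roughly twice as slow. That figure is tentative, so she should report her own stained-to-unstained ratio.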